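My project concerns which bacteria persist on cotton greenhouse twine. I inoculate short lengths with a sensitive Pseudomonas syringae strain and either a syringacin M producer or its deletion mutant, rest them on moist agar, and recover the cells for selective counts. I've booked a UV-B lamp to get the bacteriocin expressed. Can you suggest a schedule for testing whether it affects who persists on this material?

Build the schedule around a dry spell. Expression alone probably leaves syringacin M locked in the producers, while drying liberates it.

Let the mixtures colonise the twine for 16 hours, dry it over saturated MgCl₂, then put it straight onto fresh calcium-supplemented King's B until hour 48. That regrowth reveals the suppression, measured as log10(sensitive CFU with mutant / sensitive CFU with producer). Keep moist pieces of both mixtures as controls.

Twine is an untested material, so start with 4 hours of drying and adjust until producer counts drop around 100-fold.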